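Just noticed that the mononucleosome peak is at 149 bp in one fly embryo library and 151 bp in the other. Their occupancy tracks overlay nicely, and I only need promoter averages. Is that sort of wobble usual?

Yes, that's entirely usual. Nucleosome cores protect about 147 bp, and a 2 bp difference between libraries easily comes from slightly different MNase digestion or size selection. If the sizes came from a Bioanalyzer or TapeStation, it's also within sizing error. With tracks that overlay nicely, you can go straight on to the promoter averages.

Use the same fragment window for both libraries, say 130 to 180 bp, and plot fragment midpoints, which are barely affected by a little extra trimming at the ends. For paired-end data, deepTools bamCoverage with `--MNase --binSize 1` does this, using 130 to 200 bp by default. Normalise for depth, align on the TSS with strand taken into account, and plot about 1 kb either side with 10 to 20 bp of smoothing.

Plot the two separately once, and pool them if they're replicates and the +1 nucleosome and downstream phasing agree. Splitting promoters by expression at your embryo stage is worthwhile, because silent genes blur the array.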